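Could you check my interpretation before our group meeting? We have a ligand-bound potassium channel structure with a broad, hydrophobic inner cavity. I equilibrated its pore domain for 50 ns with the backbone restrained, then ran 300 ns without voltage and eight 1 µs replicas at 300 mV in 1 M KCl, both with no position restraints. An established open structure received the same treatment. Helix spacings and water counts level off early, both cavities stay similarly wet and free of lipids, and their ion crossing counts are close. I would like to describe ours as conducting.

Steady crossings arise when a cavity holds enough water for ions to pass and the applied field drives them through. In a wide, hydrophobic pore, that water can be an artifact if the backbone is held during production, because the inner helices cannot draw together and let the cavity dry. Your restraints ended after equilibration. The helices were free to move, their spacing settled and the cavity stayed wet, so your reading is sound.

Finish the analysis with your existing trajectories.

1. Count the net crossings, N, in each replica and calculate I = Ne/t, with e the elementary charge and t the elapsed time. One net crossing per microsecond is about 0.16 pA.
2. Show the mean current and its spread beside those of the open reference.
3. Include the water counts and helix distances over time, and state the voltage, salt concentration and force field.

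You can tell the group that the ligand-bound pore domain stays hydrated and conducts comparably to the open structure under these simulation conditions.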